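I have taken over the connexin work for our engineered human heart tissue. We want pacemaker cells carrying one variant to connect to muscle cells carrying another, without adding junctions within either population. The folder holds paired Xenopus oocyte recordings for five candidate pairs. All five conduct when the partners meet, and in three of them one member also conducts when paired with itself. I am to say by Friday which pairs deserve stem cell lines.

A quick shortlist of two would count three pairs as failures on evidence from the wrong host. An engineered connexin can couple with itself in oocytes yet show no detectable self-coupling in mammalian cells. Evidence for this is thin, and its cause and frequency are unknown, so I need to test all five.

First I will tag the variants green or far-red, transfect separate HEK293FT populations and plate them together. Cells internalize docked junctions and pick up their neighbour's colour. After excluding doublets on the flow cytometer, I can score docking as 100 × dual-labelled cells / transfected cells.

Each variant must meet itself, its partner, Cx36 and Cx43, in about six replicates. I will add the other connexins our heart cells express. I expect roughly 1–3% without docking and 12–25% with it, but my own known incompatible pairs will set the baseline. I must also check membrane localization, since a protein trapped inside the cell scores negative too.

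Next comes dual patch clamp in cells lacking Cx43 and Cx45, because native coupling could hide added current. Starting with about ten cell pairs per condition, I will hold at −45 mV and step one cell from −160 to +70 mV. I will compare junctional current at the largest voltage difference with untransfected knockout pairs, using rank-sum tests corrected for multiple comparisons.

A candidate advances if the partners couple and both self-pairings stay at background, whatever the oocytes showed, provided the uncertainty excludes a leak that would alter pacing. Unwanted coupling in mammalian cells means redesign.

Finally, in tissue and then animals, I will put each variant alone on both sides and compare function with untreated and intended-pair controls. Only the intended pair should have an effect. Beat rate could miss weak coupling, so I will also record from neighbours sharing a variant. Coassembly with native connexins remains untested.

On Friday I will propose keeping all five until the mammalian results arrive.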